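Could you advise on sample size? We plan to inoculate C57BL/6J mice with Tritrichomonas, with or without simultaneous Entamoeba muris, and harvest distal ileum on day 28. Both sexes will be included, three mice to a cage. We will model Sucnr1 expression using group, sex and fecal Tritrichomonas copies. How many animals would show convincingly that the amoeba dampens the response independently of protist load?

Settle the covariate before the number. You would be adjusting for an internal population by measuring its outflow. When outflow fails to follow that population, the adjustment removes little, and the unmeasured difference gets assigned to the treatment. More animals only make that misassignment more precise.

In your design, fecal copies can be similar between groups even though the co-infected ceca hold fewer protists, probably because feces underrepresent those associated with mucus. Your group term would absorb the difference, and you could report a convincing independent effect where burden would have sufficed.

Ileal tuft transcripts track cecal burden, so that belongs in the model. Collect about 150 mg of cecal contents from each animal at harvest and measure ribosomal DNA copies. Don't swap in ileal contents, where qPCR is unreliable, or cecal succinate, which can stay high despite a weaker response. Run a pilot to estimate the scatter around the cecal regression and the overlap in burden between groups, then size the experiment from those, allowing for cage effects. Fit Sucnr1 against cecal copies, group and sex. A shared line would support a burden explanation, whereas a gap at comparable cecal burdens would justify looking for an additional mechanism.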